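An ingredient that barely interacts with a reaction can still alter it, given sufficient excess.

Take an enzyme assay in which the product pushes a fluorescent dye out of a hollow host molecule. The solvent DMSO binds that host feebly, but so outnumbers the dye that it evicts it first, leaving little signal to change.

Or take iron-sulfur cluster assembly, followed by mass spectrometry. Ammonium acetate is there because it evaporates cleanly, yet it also slows the reaction, perhaps by tying up iron. In both, the background has joined in.

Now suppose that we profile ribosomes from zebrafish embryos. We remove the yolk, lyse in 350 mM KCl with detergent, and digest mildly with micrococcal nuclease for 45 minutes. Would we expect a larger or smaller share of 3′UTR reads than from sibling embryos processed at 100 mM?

You may say smaller, since salt strips loose complexes. But KCl is our DMSO or acetate, vastly outnumbering the enzyme, so suspect weaker cutting. We then need one particular fact: in human and fly cells, 3′UTR footprints can survive high salt, yet are easily digested. High salt can enrich them, probably by restraining the nuclease. I would predict larger, and that excess could be mistaken for extra translation.

This is a suspicion for fish, and even existing reports conflict. Treat salt as a digestion setting: split one lysate between both concentrations and titrate the nuclease in each. If slowing is responsible, the gap should close at matched digestion.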